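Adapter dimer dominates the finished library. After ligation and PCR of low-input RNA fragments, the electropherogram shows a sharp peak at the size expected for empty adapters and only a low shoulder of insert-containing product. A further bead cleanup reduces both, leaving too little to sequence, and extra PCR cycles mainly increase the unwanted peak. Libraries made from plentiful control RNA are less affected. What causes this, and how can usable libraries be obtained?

With scarce RNA, adapters are in large excess and ligate to each other. The short dimers then amplify preferentially, and beads separate them poorly from small inserts. Remake the libraries with these changes:

- Dilute both adapters, testing 1:3, 1:10 and 1:20 on control RNA reduced to your sample input.
- Remove or block free 3′ adapter before 5′ ligation, by enzymatic digestion or by annealing the reverse transcription primer first.
- Repair the ends with T4 polynucleotide kinase if fragmentation leaves 5′ hydroxyls or 3′ phosphates, as metal and heat do.
- Limit losses with low-binding tubes and linear acrylamide carrier.
- Choose the cycle number by qPCR on an aliquot, stopping before the plateau.

If the diluted control works but your samples fail, suspect overestimated input, damaged ends or inhibitors. If both fail, keep adjusting the adapter ratio.

To rescue existing libraries, pool those with distinct indexes, run them on a 6 to 8% native polyacrylamide gel, and excise the insert band. A no-input library in a separate lane marks the dimer. Elute overnight and reamplify for four to six cycles only if needed.

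Should dimers persist, switch to a kit with dimer-blocking adapters or to ligation-free template switching.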